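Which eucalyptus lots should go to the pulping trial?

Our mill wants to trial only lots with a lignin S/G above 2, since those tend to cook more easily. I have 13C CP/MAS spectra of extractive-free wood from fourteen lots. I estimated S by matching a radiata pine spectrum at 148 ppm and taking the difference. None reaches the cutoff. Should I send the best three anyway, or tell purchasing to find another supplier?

Recalculate before rejecting anything. Pine subtraction roughly preserves rankings but can halve S/G, probably because pine's 153 ppm shoulder removes genuine syringyl signal. Several lots might pass.

Fit one representative spectrum with pseudo-Voigt peaks at 153 (S), 148.5 and 146.5 ppm (G), plus overlapping neighbors. Fix positions, widths and shapes, then fit every lot varying only amplitudes. Apply your cutoff to the area ratio A(153) / [A(148.5) + A(146.5)].

The evidence is mostly from poplar and is mixed between labs, so check borderline lots by HSQC before advising purchasing.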